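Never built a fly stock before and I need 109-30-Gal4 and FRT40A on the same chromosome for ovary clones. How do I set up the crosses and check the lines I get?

Both are on chromosome 2, so you need to recombine them in a female, since males have no meiotic recombination. First check that this suits your experiment: 109-30 is inserted in sickie (sick) on 2L, so clones homozygous for this arm may be sick mutant, which could alter follicle stem cell projections and differentiation. For simple labeling, use FRT19A instead. For a 2L mutation, use another driver or include 109-30 FRT40A control clones.

Work at 25°C in a white mutant background, following the Gal4 by its mini-white eye color and the standard neoFRT40A by G418 resistance. Choose an FRT stock with no w+ marker, and allow about ten weeks including testing.

Cross about ten 109-30 virgins to five FRT40A males. Collect 20 to 30 virgin daughters without balancers and cross them to w; Sp/CyO males on G418 food, flipping every two days. To prepare it, poke holes in 10 ml of food, add about 0.2 ml of 25 mg/ml G418, and dry overnight. Potency varies, so test the dose during your first cross: the FRT stock should survive and w1118 larvae should die. Resistance is driven by a heat shock promoter, so an hour at 37°C on a couple of larval days helps if survival is poor.

Survivors with colored eyes are your candidates. Cross 10 to 20 curly males individually to w; Sp/CyO virgins on normal food, then intercross their colored-eyed, curly, non-Sp offspring to establish each line. The insertions are close together, so expect candidates to be rare and scale up. You can also skip G418 and screen males by PCR after they have bred, but may need hundreds.

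Confirm each line by PCR for Gal4 and neo, with the parent stocks as controls. Cross to UAS-GFP and look for expression in follicle cells of the germarium and early egg chambers. Then test the FRT by crossing to hsFLP; Ubi-GFP FRT40A virgins. Heat shock non-curly adult daughters for an hour at 37°C twice daily for two days, keep them on wet yeast, and dissect a week later. GFP-negative patches show that it works.

Keep two or three independent lines over CyO, favoring those with healthy clones similar in size to their twin spots, because stray mutations on 2L become homozygous in your clones. A defect shared by every line could come from the driver itself.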